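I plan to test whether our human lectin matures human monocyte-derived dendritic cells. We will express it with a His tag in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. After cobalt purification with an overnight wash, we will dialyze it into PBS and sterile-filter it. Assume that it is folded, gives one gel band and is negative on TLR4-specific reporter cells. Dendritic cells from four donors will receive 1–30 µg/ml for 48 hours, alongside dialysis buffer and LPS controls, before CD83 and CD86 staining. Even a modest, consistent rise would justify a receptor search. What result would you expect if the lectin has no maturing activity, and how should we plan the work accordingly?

A rise in CD83 or CD86 requires only that something in the added material engage an activating pathway in the dendritic cells. Attributing it to the lectin requires that nothing else in the preparation can do so.

Conventional endotoxin is the obvious alternative, but the host strain and negative TLR4 reporter largely dispose of it. Free cobalt or imidazole should be mostly removed by dialysis, and the buffer control covers what equilibrates. Live bacteria are removed by filtration.

Other bacterial products survive this reasoning. ClearColi has altered LPS but still makes lipoproteins, and it is established immunology that monocyte-derived dendritic cells mature in response to these through TLR2. Lipoproteins can accompany a purified protein, remain inside dialysis tubing and pass a sterile filter. The overnight wash should reduce them without guaranteeing removal. At 30 µg/ml, contamination of just 0.1% supplies 30 ng/ml, a potentially active amount that would be invisible on an ordinary gel. A TLR4-specific reporter would miss it, and the dialysis buffer would not contain it. It would also increase with lectin dose and act across all four donors, so neither dose dependence nor consistency would expose it.

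An inactive lectin could therefore quite plausibly give a modest, reproducible, dose-dependent rise, especially at the highest concentrations. Contamination of this batch is not established, but a flat result is an unsafe expectation, and the likely artefact matches the proposed trigger for a receptor search.

An empty-vector purification would be only partly reassuring, because contaminants may travel bound to the lectin itself. Blocking TLR2 would leave other bacterial stimulants unaddressed. Removing the bacterial source tests the alternative more directly.

The plan is to treat the ClearColi experiment as a screen and test that preparation on TLR2 reporter cells before using donor cells. Any maturation must then be reproduced with folded, endotoxin-free lectin made in mammalian cells, at matched doses in the same donors. A receptor search is justified only if the activity follows the lectin into that second preparation.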